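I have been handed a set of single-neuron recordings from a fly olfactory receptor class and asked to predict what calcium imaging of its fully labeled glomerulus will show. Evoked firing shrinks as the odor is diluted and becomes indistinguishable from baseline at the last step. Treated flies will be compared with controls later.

First I must count the converging axons, because imaging pools them on every trial. Detectability is at best Δr√N/σ, for N axons, a rate increase Δr that the recordings still allow, and trial-to-trial standard deviation σ. Fifty axons could give seven times one cell's detectability, so predicting zero would be premature. I'll expect a small signal and test it against solvent, averaging whole-glomerulus responses over repeats and several doses. For the treated flies I'll need spike dose-response curves too, since terminals can change their calcium while firing stays put.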